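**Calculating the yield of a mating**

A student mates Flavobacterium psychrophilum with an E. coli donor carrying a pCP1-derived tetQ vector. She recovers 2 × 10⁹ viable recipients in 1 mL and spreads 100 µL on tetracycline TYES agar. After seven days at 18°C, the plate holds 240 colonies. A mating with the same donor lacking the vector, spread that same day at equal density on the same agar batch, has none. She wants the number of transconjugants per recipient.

A colony count measures transfer when recipients need the plasmid to grow. With this species on tetracycline TYES, that condition sometimes fails. Hundreds of ordinary recipients can emerge on days 6–7, and a gentamicin marker is then the better choice. Such growth does not depend on the plasmid, however, so it would also appear after mating with an empty donor. The student's matched plate is still bare on day seven. Her selection is working, and she should keep the vector and finish in the usual way.

1. Record the colony count, the day of reading and the blank control.
2. Choose well-separated colonies at random and restreak them on tetracycline TYES, with the parent strain alongside. Transconjugants should form single colonies where the parent does not.
3. Grow the purified isolates and confirm the vector by plasmid extraction, as for any new strain. PCR taken straight from the first plate is unsuitable because donor DNA may remain there.
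4. Divide the number of isolates carrying the vector by the number tested to obtain the fraction confirmed.
5. Find the fraction plated. Here, 100 µL out of 1 mL is 0.1.
6. Apply the formula: frequency = (colonies × fraction confirmed) / (fraction plated × total viable recipients).

If every tested isolate carries the vector, the answer is (240 × 1) / (0.1 × 2 × 10⁹), or 1.2 × 10⁻⁶ transconjugants per recipient. The recipient total must refer to the whole recovered suspension, since the fraction plated already accounts for sampling.

She should report this value with the strain, medium, drug concentration and incubation time. Independent matings, each with the same control, will show how much it varies from day to day.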